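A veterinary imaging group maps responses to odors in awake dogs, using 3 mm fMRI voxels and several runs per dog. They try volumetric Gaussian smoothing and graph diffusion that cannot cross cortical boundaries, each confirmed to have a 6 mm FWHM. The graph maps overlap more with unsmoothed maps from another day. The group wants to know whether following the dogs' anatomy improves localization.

**Why does the confirmed FWHM leave their question open?**

FWHM describes how far signal spreads along available connections. Thin cortex on a 3 mm grid offers few connections, so the graph combines fewer voxels over that distance. Any score that penalizes blur may favor it for that reason alone.

**Which comparisons would answer it?**

They need unsmoothed maps and a Gaussian that removes equally much noise. For each dog, they should process many unit-variance white noise images, resampling included, and compute the effective voxel count N = 1/output variance throughout gray matter. They then reduce the Gaussian's width until the median counts agree. Because real noise is spatially correlated, they should check residual variance too. Repeating this at several widths gives curves of overlap against N.

**How should they read those curves?**

A higher graph curve supports a benefit from anatomy. Coinciding curves mean that averaging is explanation enough. If both lie below the unsmoothed score, the winner only did less harm. Constraints can help, probably most with fine voxels, but how much of their advantage comes from weaker smoothing is not established.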